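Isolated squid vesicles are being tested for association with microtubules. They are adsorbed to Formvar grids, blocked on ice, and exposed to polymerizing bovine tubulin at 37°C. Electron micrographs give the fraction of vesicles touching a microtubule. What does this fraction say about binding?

Let a be the truly associated fraction and c the probability of accidental contact. Assuming independence, the observed fraction is a + (1 − a)c, which approaches a as c falls. Microtubules stuck to the film raise c, and cold-blocked Formvar can remain sticky when warmed. Plain buffer covers nothing, so reducing c calls for blocking while warm. Before tubulin, block again with 10% goat serum plus 1:100 protease inhibitors for 15 minutes at 37°C, then rinse. This needs validation for vesicles: confirm nearly bare sample-free grids, and estimate residual c using identically blocked, size-matched beads.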